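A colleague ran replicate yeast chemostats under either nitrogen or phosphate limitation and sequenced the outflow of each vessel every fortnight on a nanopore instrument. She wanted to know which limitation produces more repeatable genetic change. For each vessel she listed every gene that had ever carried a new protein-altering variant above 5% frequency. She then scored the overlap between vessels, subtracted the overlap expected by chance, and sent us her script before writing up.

The script needs a second analysis alongside the first. Her lists include variants called in just one fortnight, whether brief lineages or basecalling errors. In the Jaccard index, J = |A∩B| / |A∪B|, a gene contributed by such a call in only one vessel adds to the denominator alone. Whichever limitation yields more of them will seem less repeatable. A momentary spike can clear her 5% threshold, and chance overlap is far too small for its subtraction to compensate.

She should return to the individual variants, count the sampling dates on which each appears in its vessel, and make second gene lists from those seen on at least two. For both kinds of list, she should calculate the difference in mean J between limitations and test it by shuffling vessel labels, since pairs share vessels.

If the gap closes and the less similar group loses more genes, one-off calls probably produced it. She should check those losses against depth and flow cell, report both analyses, and rest conclusions about lasting change on the second.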